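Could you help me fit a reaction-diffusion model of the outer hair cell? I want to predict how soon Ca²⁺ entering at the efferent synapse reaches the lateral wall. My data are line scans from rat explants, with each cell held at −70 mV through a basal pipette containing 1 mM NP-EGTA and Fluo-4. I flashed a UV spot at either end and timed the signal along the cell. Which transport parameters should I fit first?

Remeasure the spread in intact, unpatched cells before fitting anything. Incubate explants with 20 µM each of NP-EGTA AM and Fluo-4 AM for 40 minutes at 37°C, rinse, flash one end, and fit distance against half-rise time.

Whole-cell loading can slow spread severalfold, especially toward the pipette, probably because fresh cage keeps arriving and binding Ca²⁺. Your model would mistake that for a property of the cell. Avoiding this is worth losing known concentrations. Esters still add some buffering, so fit the new data across a range of assumed cage loads.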